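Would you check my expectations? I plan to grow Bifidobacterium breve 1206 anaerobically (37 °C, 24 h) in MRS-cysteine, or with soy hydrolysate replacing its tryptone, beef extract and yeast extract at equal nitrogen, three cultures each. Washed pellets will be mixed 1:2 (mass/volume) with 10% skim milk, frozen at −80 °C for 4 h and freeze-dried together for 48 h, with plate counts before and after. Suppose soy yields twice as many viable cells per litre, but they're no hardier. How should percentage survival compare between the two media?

Percentage survival should be about the same for the two media. Survival is the viable count after drying divided by the viable count before, so if the soy cells are no hardier, doubling the starting number doubles the survivors and leaves the fraction alone. If survival were 40%, say, one billion cells would leave 400 million and two billion would leave 800 million.

Could the larger harvest leave each cell with less protection? You're adding milk in proportion to pellet mass, so a bigger pellet gets more milk, and the ratio of protectant to biomass stays the same. Washing removes most of the spent medium, and freezing and drying the samples together gives them the same treatment. Put the before and after counts on the same basis, such as total CFU per vial, and I'd expect only ordinary plating and culture scatter between your two sets of three.

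The benefit of soy would be in yield, with roughly twice as many viable freeze-dried cells per litre of culture.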